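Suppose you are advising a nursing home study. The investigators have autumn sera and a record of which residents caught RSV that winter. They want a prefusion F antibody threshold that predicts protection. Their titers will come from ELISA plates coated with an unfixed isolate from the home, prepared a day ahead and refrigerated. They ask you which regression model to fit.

Before choosing a model, change how those plates are prepared. Many clinical RSV isolates deteriorate faster at 4 °C than at 20 °C. If theirs is sensitive, that day in the cold can erase much of the prefusion signal with total F intact, and the threshold would rest on titers that probably miss the intended antibodies. No regression can recover that binding. Have them coat for an hour or two at 20 °C and test the sera at once, unless prefusion-specific antibody binding shows that this isolate withstands a refrigerated day. Then fit the model.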